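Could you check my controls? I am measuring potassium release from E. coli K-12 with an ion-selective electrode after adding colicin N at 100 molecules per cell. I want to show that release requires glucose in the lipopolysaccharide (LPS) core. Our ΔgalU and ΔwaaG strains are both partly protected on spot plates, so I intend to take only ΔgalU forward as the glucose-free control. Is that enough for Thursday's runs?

Efflux can be nearly normal with very little receptor. A cell has about a million LPS molecules, so even 1% would outnumber your dose a hundredfold. Deleting galU only restricts UDP-glucose supply, which can be leaky, so expect almost wild-type release. Use the transferase deletions instead: ΔwaaF is safest, and ΔwaaG suits short runs. Plates cannot make this choice, because growth can overstate or understate efflux. Pilot each strain at your dose and duration, and accept it as negative only if it matches its untreated trace in three independent runs.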